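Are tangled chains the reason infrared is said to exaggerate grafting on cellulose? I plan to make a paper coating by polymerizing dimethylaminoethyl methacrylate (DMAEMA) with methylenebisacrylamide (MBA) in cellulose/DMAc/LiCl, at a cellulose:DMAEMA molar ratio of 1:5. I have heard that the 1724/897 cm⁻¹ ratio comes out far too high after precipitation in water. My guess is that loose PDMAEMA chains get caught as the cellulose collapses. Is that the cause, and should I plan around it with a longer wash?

Plan around it, but the main culprit is microgel. At your feed, PDMAEMA forms particles of its own, around 30 µm wide, and these give most of the ester signal. Direct precipitation leaves them in your solid, so the ratio is some ten to twenty times what it would be without them. Even five days in water will not fix that.

Take them out while the cellulose is still dissolved. Dilute the mixture fivefold with DMAc/LiCl, spin it at 1,448 × g for 10 minutes, and pass the supernatant through a 10–16 µm sinter. Only then precipitate the filtrate in water, wash, dry and record the spectrum.

Your tangled chains might account for some of the much smaller band that survives. So might fine gel or real grafts, and the spectrum cannot tell you which. You can estimate carry-over by polymerizing DMAEMA/MBA separately, blending it with cellulose solution and giving that blend the same workup.

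For your coating, drop the longer wash and spin and filter each analytical sample before it meets water.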